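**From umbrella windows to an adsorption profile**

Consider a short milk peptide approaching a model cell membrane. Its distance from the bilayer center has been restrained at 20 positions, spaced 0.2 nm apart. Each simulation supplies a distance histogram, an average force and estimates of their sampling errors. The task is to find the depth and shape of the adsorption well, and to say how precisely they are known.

A Gaussian process can combine these observations, provided that its noise is treated with care. When learning the kernel, also learn one noise variance for histogram free energies and another for mean forces, however good the sampling estimates are.

The reason is that residuals include kernel mismatch, numerical error and neglected correlations. A model allowed only sampling noise must explain the rest as structure, so it may shorten its length scale until the well fills with false ripples. Longer runs offer no cure, since they reduce sampling variance and leave mismatch intact.

1. Collect the bias-corrected histogram free energies and the mean forces, signed as gradients, in y.
2. Construct their covariance K from k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives.
3. Form C = K + blockdiag(σf²I, σd²I), with tiny jitter. Both σf and σd are unknown.
4. Assign broad normal priors to the logarithms of ℓ, w, σf and σd, scaled to the spacing, energies and forces. Permit noise well above sampling error.
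5. Marginalize window offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H records window membership for histogram values and has zero rows for forces.
6. Add the log priors to the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
7. Run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws. Require R̂ below 1.01 and effective sample sizes above 200.
8. Average the predicted profiles. Total covariance equals the mean conditional covariance plus the covariance of conditional means.

Inspect the draws for multiple modes or ℓ far below the spacing. Noise exceeding the block errors is expected. Confirm that discarding windows or shortening runs widens the band, and compare well-sampled regions with weighted histogram analysis.

These checks matter because testing has been limited, and fixed noise may suffice with a well-matched kernel. Even sampled bands tend to be too narrow, and a zero prior mean lowers barriers when windows are sparse.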